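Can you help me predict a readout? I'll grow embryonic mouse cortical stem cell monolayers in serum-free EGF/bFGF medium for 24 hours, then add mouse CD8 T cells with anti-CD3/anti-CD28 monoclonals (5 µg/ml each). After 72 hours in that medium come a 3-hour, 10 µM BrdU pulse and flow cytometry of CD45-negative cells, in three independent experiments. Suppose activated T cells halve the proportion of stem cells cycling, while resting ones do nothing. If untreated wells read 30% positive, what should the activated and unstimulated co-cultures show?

The activating antibodies will bathe the stem cells for the full 72 hours, and they are absent from the unstimulated wells, so any direct effect on division would look like a T-cell effect. For that to matter, however, they need something to act on. The CD3 receptor complex and CD28 are lymphocyte signalling machinery that cortical stem cells aren't expected to display in functional form. Fc-bearing microglia should be scarce in these EGF/bFGF cultures, and serum-free medium supplies no complement. A total of 10 µg/ml of culture-grade antibody is therefore very unlikely to shift stem cell cycling appreciably.

The prediction then follows directly. Your CD45-negative gate excludes the dividing T cells, and a 3-hour pulse labels the stem cells that pass through S phase during that window. Halving the cycling proportion, with similar cycle timing in the remaining cells, halves the labelled fraction.

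Expect about 15% BrdU-positive stem cells in the activated co-cultures and about 30% in the unstimulated ones, with some scatter among the three experiments.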